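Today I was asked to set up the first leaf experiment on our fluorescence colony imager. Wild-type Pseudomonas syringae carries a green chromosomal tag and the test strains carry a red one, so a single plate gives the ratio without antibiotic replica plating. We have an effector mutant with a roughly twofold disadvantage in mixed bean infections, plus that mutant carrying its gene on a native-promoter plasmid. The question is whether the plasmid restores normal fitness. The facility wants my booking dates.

Counting by color changes nothing inside the leaf, where plasmid rescue may trail the defect by a week or more. Even a precise early ratio could therefore mislead me. I will book days 4, 7 and 14, fixing the last, well into the plateau, as my main readout. Each red strain gets its own 1:1 competition against green, sampled every time. After dividing leaf ratios by input ratios, I will look for the complemented strain approaching 1 while the mutant stays low. This schedule has little testing behind it, so I will verify it against our growth curve.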